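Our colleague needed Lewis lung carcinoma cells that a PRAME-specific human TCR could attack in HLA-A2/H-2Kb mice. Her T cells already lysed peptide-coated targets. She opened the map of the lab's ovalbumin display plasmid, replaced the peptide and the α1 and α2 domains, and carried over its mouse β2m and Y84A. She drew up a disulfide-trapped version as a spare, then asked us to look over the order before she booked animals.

The order should change. Both drafts follow sound practice for a fully mouse single-chain trimer, but with an HLA-A2/H-2Kb heavy chain, either can draw no response from T cells that kill pulsed targets well. The spare is therefore poor insurance. Mouse β2m may support the human domains badly, or the position 84 substitutions may upset presentation. Supplying full-length PRAME is no dependable rescue, even with a ubiquitin tag, since mouse cells may process or load the epitope poorly.

She should switch to human β2m, restore tyrosine 84 and introduce H74L, counting from the mature heavy chain. The reading frame should run from the human β2m leader straight into the epitope, then through a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the chimeric heavy chain with its membrane anchor. Her second plasmid should be identical except for an irrelevant epitope.

We recommend this order of work:

1. Reconfirm the T cells on pulsed cells carrying the untethered chimera, using IFN-γ beforehand if surface HLA is dim.
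2. Stain the transduced lines for human β2m to establish surface expression.
3. Try killing and cytokine assays on both lines. Read some supernatant neat, as there may be little above background.
4. If nothing responds, alter β2m species and groove residues independently, and keep whichever version gives the best specific response.
5. Add a TCR that barely binds, because dense antigen can make poor receptors look good, to a degree that depends on the tumor line.
6. Grow modified and parental tumors in the transgenic strain. Human β2m need not provoke rejection, but she should check.

This is the best-supported starting point, although the support is limited to one epitope and TCR family, and nobody knows which change restores recognition. Her epitope needs its own validation, and success will not show that PRAME is naturally processed.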